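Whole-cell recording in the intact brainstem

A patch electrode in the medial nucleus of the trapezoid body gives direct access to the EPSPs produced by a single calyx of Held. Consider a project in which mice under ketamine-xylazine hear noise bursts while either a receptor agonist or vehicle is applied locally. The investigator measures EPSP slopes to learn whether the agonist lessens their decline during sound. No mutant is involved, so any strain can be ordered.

Most investigators would first order a hybrid with durable hearing, such as 129S2 × C57BL/6J. Its calyces, however, fire spontaneously about twice as fast as those of C57BL/6J and weaken little further with sound, probably because depression is already established. A better electrode cannot undo this. Order C57BL/6J aged 30–60 days, count each cell's calyceal EPSPs in silence, and assess treatment separately in cells below about 20 Hz, where the decline is largest. Support for the strain difference is slender, so confirm resting rates and depression in a few untreated animals.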